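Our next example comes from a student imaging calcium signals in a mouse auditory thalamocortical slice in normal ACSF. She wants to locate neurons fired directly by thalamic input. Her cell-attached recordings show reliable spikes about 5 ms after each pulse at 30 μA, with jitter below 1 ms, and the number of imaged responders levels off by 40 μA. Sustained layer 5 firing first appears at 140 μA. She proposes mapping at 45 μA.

Reliable, pulse-locked spikes appear here at roughly a fifth of the current that starts network bursts. Weak stimulation causes trouble when those bursts, called UP states, begin before direct spiking does, because avoiding them then sacrifices the direct responders. In such slices you would keep the current high and suppress the network with high-divalent ACSF.

Her slice has ample room between the two thresholds, and recruitment has already leveled off. She should go ahead at 45 μA in normal ACSF, average repeated trials, and watch layer 5 as usual to exclude any trial containing a burst.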